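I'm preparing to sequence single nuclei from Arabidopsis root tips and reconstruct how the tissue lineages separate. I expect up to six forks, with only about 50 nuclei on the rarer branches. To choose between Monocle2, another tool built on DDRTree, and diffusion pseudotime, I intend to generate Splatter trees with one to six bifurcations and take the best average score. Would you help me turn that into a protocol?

The biggest improvement is to add a second, differently constructed simulator, because the pseudotime winner can change with it.

Under largely default count settings, Splatter embeddings often bring endpoints and branchpoints near earlier segments. Monocle2's ordering suffers considerably as these short-circuits increase, whereas diffusion methods cope. With sparse PROSSTT sampling, DDRTree tools move ahead on more complex trees, though not the very largest. Diffusion maps give the best branch labels in both cases. This is known for those simulations. Treat it as something to check with settings fitted to nuclei, and do not assume real roots behave that way.

1. Generate one to six bifurcations in both Splatter and PROSSTT, with 50 cells per branch, and run all three tools on everything. Disagreement will reveal dependence on the simulator without explaining it.

2. Let dimensionality grow with branching. Try N + 1 dimensions for N branches, a practical rule that has not been shown optimal. Surplus dimensions might add noise.

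3. Replace the average with pseudotime and branch scores at each bifurcation count. Show Splatter's five- and six-fork trees separately. This is only a partial safeguard, as DDRTree tools assign branches worse on even small Splatter trees than on PROSSTT.

4. Locate any overlap before removing trees or relying on one simulator. Insufficient divergence is the leading explanation, but it is only partly tested. In several simple and complex trees, divide the noise-free gaps between non-adjacent branches by branch length, and compare with matched trees built to diverge. Much smaller gaps implicate the simulation, so regenerate those trees or present them separately. With similar gaps, keep the trees and count nearest-neighbour links between non-adjacent branches in normalized counts and each embedding. An excess implicates noise or embedding, though it does not prove that accuracy suffers as a result.

If a tool wins only on short-circuited trees, credit it when their noise-free branches are well separated, and otherwise call the win simulation-specific. For your roots, choose a tool that leads on both simulators near six forks.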